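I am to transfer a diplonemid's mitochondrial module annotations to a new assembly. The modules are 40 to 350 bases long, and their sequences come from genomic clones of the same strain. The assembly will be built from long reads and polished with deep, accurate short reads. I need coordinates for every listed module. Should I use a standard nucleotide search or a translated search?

Long-read indels are the obvious concern, but the polishing deals with those.

What makes me pause is taking boundaries from the places where alignments stop. That goes wrong whenever query and target are different forms of a sequence. With diplonemid transcripts, dense A-to-I and C-to-U editing can make a module's end unrecognisable, leaving what seems to be a missing mini-module.

For that to happen, one side of the comparison must derive from RNA. My queries are cloned genomic DNA, and my target is DNA from the same strain. Editing has touched neither, so the modules should match over their full lengths.

I'll use the standard nucleotide search. Translation would only weaken the short queries and blur boundaries that fall within codons. I'll take each full-length hit and record its contig, strand and coordinates.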